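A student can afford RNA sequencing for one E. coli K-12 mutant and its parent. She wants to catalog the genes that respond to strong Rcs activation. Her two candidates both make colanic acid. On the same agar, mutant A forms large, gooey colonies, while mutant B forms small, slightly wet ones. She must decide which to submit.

**Most people would submit A, so why hesitate?** Gooeyness can mainly reflect shed polymer. B might anchor its capsule and express the genes much more strongly.

**Should she choose B instead?** She cannot tell from plates, and the limited evidence supports no reverse rule. She should choose by RT-qPCR of *wza* and *rprA* under her sequencing conditions, normalizing to 16S rRNA and then the parent.

**What could spoil both measurements?** Cells with anchored capsule may resist pelleting and be poured away. She should test a spin first and retain any cells left suspended.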